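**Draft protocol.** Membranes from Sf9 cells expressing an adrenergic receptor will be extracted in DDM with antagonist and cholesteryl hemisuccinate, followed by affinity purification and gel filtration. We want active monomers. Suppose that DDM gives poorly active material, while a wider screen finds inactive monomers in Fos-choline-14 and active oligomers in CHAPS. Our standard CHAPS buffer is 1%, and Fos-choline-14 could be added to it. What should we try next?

**Comments.** Combining complementary reagents is sensible, but the draft would build the mixture on a full-strength dose of the gentler one. A reagent that protects activity without separating the molecules may impose that outcome wherever it predominates, probably by leaving lipid and protein incompletely dissolved.

Adding a little Fos-choline-14 to 1% CHAPS gives oligomers or aggregates with melatonin receptor MT1. If your receptor responds similarly, you might abandon a useful pair after testing only the wrong proportions.

Make Fos-choline-14 the base, at least equal to CHAPS by weight. It supplies the micelles, so CHAPS can protect binding from well below its own critical micelle concentration. These MT1 values are starting points for your receptor:

1. Extract membranes at 2 mg/mL protein with 0.25% Fos-choline-14 and 0.1% CHAPS, retaining the antagonist and sterol.
2. Centrifuge at 100,000 × g for 45 minutes.
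3. Run both columns in 0.1% of each detergent, without tapering Fos-choline-14 further.
4. Measure binding in the monomer fractions, and check particle size by negative-stain electron microscopy.
5. If adjustment is needed, keep Fos-choline-14 fixed and titrate CHAPS to the lowest concentration that preserves monomer binding.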